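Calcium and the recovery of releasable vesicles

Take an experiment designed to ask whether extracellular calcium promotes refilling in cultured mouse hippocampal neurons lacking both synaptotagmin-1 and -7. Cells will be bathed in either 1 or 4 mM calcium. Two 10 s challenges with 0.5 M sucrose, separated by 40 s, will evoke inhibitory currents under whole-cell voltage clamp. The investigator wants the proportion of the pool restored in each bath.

Dividing the second charge by the first assumes an unchanged recording. In these neurons, however, the access resistance between electrode and cytoplasm approximately doubles between challenges. Ohm's law predicts a smaller second response, by a margin that has yet to be pinned down.

With pipette capacitance cancelled, apply a −5 mV step 100 ms before each challenge. Step size divided by peak capacitive current estimates the resistance. Report both values and their ratio for each bath.

Next, compare the voltage error IR, current times uncompensated resistance, with V, the difference between holding and reversal potentials. If one bath yields larger currents, the same resistance rise should distort its ratio more, imitating or concealing a calcium effect.

When errors matter, begin by trying series resistance compensation, retuned before each challenge. Also rescale the traces pointwise as I/(1 − IR/V), using magnitudes and assuming a linear conductance, before removing steady current and integrating. If the baths differ in rise or error, retain only findings that survive rescaling. Unless errors are negligible throughout, report relative recovery at 40 s instead of a proportion restored.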